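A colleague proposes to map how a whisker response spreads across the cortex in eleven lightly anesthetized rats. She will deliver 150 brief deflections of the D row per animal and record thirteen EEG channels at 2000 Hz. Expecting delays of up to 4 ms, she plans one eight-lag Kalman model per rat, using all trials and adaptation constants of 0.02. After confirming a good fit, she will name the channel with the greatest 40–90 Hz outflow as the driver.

These signals arise when a deflection excites contralateral barrel cortex, which passes activity to other areas over a few milliseconds. Sampling every half millisecond spreads a 4 ms delay over eight closely similar samples, and repeating the stimulus produces trials that resemble one another too.

Her eight lags cover the delay correctly. The weakness is fitting the trials together. At this rate and with these constants, a joint General Linear Kalman Filter does not distinguish the driver from the second strongest channel. Her quality check would miss this, because excellent fit can accompany poor connectivity estimates.

I recommend the following revision.

1. Retain 2000 Hz, eight lags and 0.02 for both constants.
2. Fit the 150 trials one by one.
3. Derive squared partial directed coherence for every trial, and average it within each rat.
4. Rank channels by their summed outgoing values at 40–90 Hz, and identify the leader's targets.
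5. Compare the peak latency with known whisker physiology, allowing for the slower adaptation and looser timing of individual fits.

Why does the joint fit fail? The failure itself is established, but its cause is unsettled. Overfitting is the likeliest account, since fast sampling demands more lags, and in simulations additional lags quickly multiply false connections in joint fits. That has not been shown to be what happens in the EEG. It may instead be that nearly redundant lags and trials make the joint update unstable. The answer does not change her next step, as separate fitting works under either account, and its success would not tell her which is right.

If precise timing became essential, she could antialias and downsample to 500 Hz, then fit jointly with two lags and constants of 0.02–0.05. Merely halving the rate, or dropping lags at 2000 Hz, would be insufficient. For her stated aim of finding the driver, she should keep the full rate and average the individual fits.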